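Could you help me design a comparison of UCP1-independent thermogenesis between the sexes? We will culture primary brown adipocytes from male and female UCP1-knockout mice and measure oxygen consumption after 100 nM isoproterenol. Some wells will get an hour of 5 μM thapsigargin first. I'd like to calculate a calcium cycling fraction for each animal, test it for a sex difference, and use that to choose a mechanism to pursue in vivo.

Secure that fraction before you model it. Thapsigargin elevates resting respiration in this cell type without cutting the stimulated peak. An apparent sex difference in calcium cycling could therefore just be a difference in baseline elevation. Don't assume that the shift is equal in both sexes or the same in your medium.

Put male and female cultures on each plate. Read basal respiration, inject thapsigargin or vehicle on the instrument, continue for an hour, and add isoproterenol. For every animal, calculate the rise to peak from both the pre-drug and post-drug readings. Test the sex-by-treatment interaction on both, and on the baseline shift itself. Include parallel FCCP wells to detect a ceiling.

Added respiration could mask a real loss, so also test each sex with 72-hour SERCA2 knockdown and, separately, 20 μM BAPTA-AM for an hour. Verify silencing and buffering, and weigh the results together. Expect little effect, as calcium cycling is not a major driver in these cells. Take it in vivo only if those tests support a sex difference.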